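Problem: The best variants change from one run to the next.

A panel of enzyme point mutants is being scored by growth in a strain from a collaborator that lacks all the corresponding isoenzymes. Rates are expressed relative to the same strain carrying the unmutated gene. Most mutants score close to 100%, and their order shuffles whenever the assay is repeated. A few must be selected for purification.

Compare your positive control with the wild-type parent before running more replicates. In one medium, fit ln(OD) against time during exponential growth and calculate recovery as the control's slope divided by the parent's. Low recovery with bunched scores suggests that background damage in the host is setting the pace, so your ranking may be noise. Normalizing to the control conceals this because it is slowed too. There is no fixed cutoff, but if recovery falls far short, rebuild only the required deletions in a healthy strain, confirm better recovery, and rescore the whole panel.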